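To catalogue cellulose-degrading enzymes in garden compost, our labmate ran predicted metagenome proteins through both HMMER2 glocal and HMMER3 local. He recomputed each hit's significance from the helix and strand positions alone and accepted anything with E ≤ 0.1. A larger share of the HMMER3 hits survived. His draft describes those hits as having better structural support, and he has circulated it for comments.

Higher survival does not establish better support, because HMMER3's reported wrong-superfamily hits also survive this rescoring more readily. At 0.1, both programs let far too many through.

He should search and rescore SCOP sequences with each program, then divide the wrong-superfamily hits passing each candidate threshold by all such hits that program reported. The compost lists become comparable at two thresholds that make those fractions equally low. For 1%, plausible starting points are 1e-6 for HMMER2 and 1e-9 for HMMER3. These may not transfer to his setup, so he should validate on superfamilies excluded from calibration.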